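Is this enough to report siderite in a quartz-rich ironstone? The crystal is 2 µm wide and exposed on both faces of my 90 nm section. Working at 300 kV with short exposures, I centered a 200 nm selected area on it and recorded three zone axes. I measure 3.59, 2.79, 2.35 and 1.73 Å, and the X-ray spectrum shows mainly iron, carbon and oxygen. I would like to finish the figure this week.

Yes, provided the angles also fit. Those spacings are the expected ones for siderite, and your acquisition suits this crystal.

Patterns from quartz-rich rocks become troublesome when a grain is only tens of nanometers across, with quartz above it, below it or beside it within the aperture. The host then dominates, and beams scattered successively by the two minerals produce misleading spots. The remedy in that case is to irradiate until the quartz, which amorphizes faster, stops giving reflections.

Your crystal reaches both faces of the section and is ten times wider than the selected area. The electrons forming your pattern therefore cross no quartz, and a long exposure would have nothing useful to remove.

Finish with ordinary indexing. Assign the four spacings to (012), (104), (110) and (116) or (018) in the hexagonal setting, and compare the measured angles with those calculated for each zone axis. Neighboring quartz offers a convenient calibration at 4.26 and 3.34 Å. Present the indexed patterns with the spectrum and an image marking the aperture position, and mention any magnesium or manganese, since both commonly substitute for iron.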